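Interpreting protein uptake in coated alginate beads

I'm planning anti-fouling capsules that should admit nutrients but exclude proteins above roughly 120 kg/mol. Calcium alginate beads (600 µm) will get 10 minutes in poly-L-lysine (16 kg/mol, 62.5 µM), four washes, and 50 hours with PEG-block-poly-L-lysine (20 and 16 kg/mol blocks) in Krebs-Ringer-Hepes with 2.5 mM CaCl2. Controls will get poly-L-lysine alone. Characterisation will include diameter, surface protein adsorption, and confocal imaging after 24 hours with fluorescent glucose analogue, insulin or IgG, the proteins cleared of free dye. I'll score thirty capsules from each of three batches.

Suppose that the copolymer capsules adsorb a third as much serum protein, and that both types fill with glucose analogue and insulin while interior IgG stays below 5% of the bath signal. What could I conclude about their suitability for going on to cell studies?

A dark interior could mean that IgG has simply had too little time to enter. For a 300 µm radius and a rough gel diffusivity of 1 to 10 µm²/s, however, the characteristic filling time is about 15 minutes to 3 hours, well short of 24 hours. Staying below 5% therefore indicates real exclusion. Measuring against the bath allows for probe depletion, and removing free dye makes the insulin signal credible.

The long second coating could tighten or disrupt the membrane. The 2.5 mM calcium opposes loss of gel crosslinks, though, and permeability is measured on the finished capsules. Serious disruption would admit IgG, while severe tightening would exclude insulin. Neither occurs in the supposed result, although a 24-hour endpoint could hide some slowing of insulin transport.

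Once cells are included, they will also spend the 50 hours in buffer. Each bead is roughly 0.1 µl, so a generous glucose-containing bath can supply fuel, but it provides no amino acids or serum. Tolerance depends on the cell type and is a question for the first cell experiment, using poly-L-lysine controls given the same hold.

The capsules would be suitable to take into cell studies. They adsorb about two-thirds less serum protein while still admitting a glucose analogue and insulin and largely excluding IgG. This is consistent with the intended cutoff, although the probes only bracket it between about 6 and 150 kg/mol. Viability after coating and the speed of insulin release are the next things to measure.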